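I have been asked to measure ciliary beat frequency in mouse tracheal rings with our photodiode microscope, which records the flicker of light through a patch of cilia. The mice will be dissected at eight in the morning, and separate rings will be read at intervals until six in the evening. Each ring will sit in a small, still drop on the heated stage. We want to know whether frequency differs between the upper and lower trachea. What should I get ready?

The bath matters most, whichever detector I use. Plain saline is tempting, but cilia stop within six hours in it when warm. Medium with serum would work, at the price of extra cost and undefined ingredients. Fresh mouse trachea holds its frequency about as well for twelve hours in two salts and glucose.

So I will make 150 mM NaCl, 4.15 mM KCl and 10 mM glucose. Potassium keeps the cells beating, and glucose prevents the slowing that otherwise shows by six hours. It is probably fuel, though that is not established. My small drops need no added calcium, magnesium or buffer.

I will dissect in this solution too, since cold saline immediately silences about two fifths of beating cells. Rings will wait at 37.5 °C without added CO₂ and be read at that temperature in about 100 µL.

The evidence is preliminary, but it concerns just this tissue and readout. I should expect frequency to climb by about a third late in the day, so I will read each mouse's upper and lower rings back to back.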